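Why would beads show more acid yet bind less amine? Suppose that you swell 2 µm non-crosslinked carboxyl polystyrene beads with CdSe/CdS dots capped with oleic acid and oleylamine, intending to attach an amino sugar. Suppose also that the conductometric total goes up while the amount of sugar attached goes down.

Both readings can be correct. In these beads, swelling deposits dots at the surface, lowers small-amine coupling by roughly two-thirds and increases the titrated total. Titration ends up about ten times the usable capacity.

The cause is unsettled. Dots may occupy bead carboxyls, and their oleate may contribute groups accessible only to protons. The solvent treatment itself could also alter the surface.

To separate dots from process, prepare untreated beads, loaded beads and beads swollen without dots. Stain each with 3.2 mM toluidine blue at pH 8 for 20 minutes, wash, and desorb in 1% SDS for 30 minutes. Read the supernatants at 632 nm (ε = 50,000 M⁻¹cm⁻¹) and divide the amount of dye by recovered dry mass. A drop in the dot-free swollen sample implicates the process, and any further drop in the loaded sample implicates the dots, without showing how they act.

Run this comparison before altering the loading route or dot dose. Meanwhile, budget the sugar from the loaded beads' dye value, allowing that it runs about a third below a covalent small-amine assay.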